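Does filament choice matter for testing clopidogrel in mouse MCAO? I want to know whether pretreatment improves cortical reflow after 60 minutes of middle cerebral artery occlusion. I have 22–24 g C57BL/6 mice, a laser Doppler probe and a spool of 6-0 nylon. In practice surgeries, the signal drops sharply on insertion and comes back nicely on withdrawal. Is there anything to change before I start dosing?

Yes, put collagen on the filament. That nice rebound means your occlusion is mainly mechanical. When untreated mice get back four-fifths or more of their flow, a working drug can look useless. Collagen binds and activates platelets, and may keep recovery down to a third or so, leaving much more to improve.

1. Cut pieces about 20 mm long and blunt the tips with heat. Do all marking and disinfecting now, as heat or solvent could spoil the coat.
2. Dip the working end repeatedly in a 1 mg/ml suspension of fibrillar collagen, the kind sold for platelet aggregometry. Don't assume gelatin or soluble culture collagen will substitute.
3. Air-dry, aiming for about 5 µg per piece. Dip count and coated length aren't standardized, so weigh twenty on a microbalance before and after, look for about 100 µg extra, and stick with that routine.
4. Check tip diameter again, keep them dry until use, and skip heparin.
5. Try coated and bare filaments of the same diameter in vehicle mice. Calculate flow as 100 × signal / preocclusion baseline, insist on a drop below 20%, withdraw after 60 minutes, and watch for 60 more.
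6. Look for flow that stays low with coating. If it rebounds almost fully, check the collagen's activity and amount. If too many mice die, use less. Size the drug experiment from this pilot's variance.
7. Drop animals with perforations or failed occlusions, but keep those that merely reflow badly, since that is what you're measuring. Back up any benefit with neurological scores and swelling-corrected infarct volumes at 48 hours.

Don't skip the pilot. The evidence is early, brain thrombi haven't been shown directly, and clopidogrel isn't a validated positive control here. You wouldn't need coating if your controls already had a reproducible thrombotic deficit, and you shouldn't use it for projects requiring prompt, full reperfusion.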